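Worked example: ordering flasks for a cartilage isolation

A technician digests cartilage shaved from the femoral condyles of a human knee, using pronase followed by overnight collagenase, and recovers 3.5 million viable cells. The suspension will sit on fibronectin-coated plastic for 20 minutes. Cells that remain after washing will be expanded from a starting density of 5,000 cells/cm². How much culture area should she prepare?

Use the customary attachment rate for articular cartilage, roughly 10%.

The tissue source determines whether that figure is suitable. It can fail badly with fresh human nasal septal digests, in which about half the cells may attach within 20 minutes, leaving a laboratory with only a fifth of the area it needs. The femoral condyles are joint surfaces, however, so these cells are articular and the ordinary calculation applies.

1. Multiply viable input by the attachment rate. Here, 3,500,000 × 0.10 gives 350,000 cells.
2. Divide by the seeding density. Here, 350,000 ÷ 5,000 gives 70 cm².
3. Prepare one T75 flask, with a second in reserve for donor variation.

Attachment results are mixed between laboratories, and they depend on digestion, coating and washing. The technician should therefore confirm her yield on the day. She can count the cells in the pooled supernatant and washes and subtract them from the input. Because handling losses inflate that difference, she should also count attached cells under the microscope.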